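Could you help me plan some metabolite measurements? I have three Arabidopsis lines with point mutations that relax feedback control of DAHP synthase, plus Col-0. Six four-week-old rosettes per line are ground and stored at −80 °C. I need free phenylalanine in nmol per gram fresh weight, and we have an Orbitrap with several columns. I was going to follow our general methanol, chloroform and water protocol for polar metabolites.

The essential change is to replace the water with pH 10 buffer. Your mutants probably accumulate arogenate, and about half of it becomes phenylalanine in an unbuffered partition. Readings can be up to sixfold too high, while Col-0 is barely affected. Labelled phenylalanine will not expose this.

1. Weigh 30–40 mg of frozen powder. Add 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and, ideally, 10 µM ¹⁵N-arogenate, made from prephenate and ¹⁵N-aspartate with prephenate aminotransferase. Leave it on ice for an hour.

2. Spin for 5 minutes at 20,000 × g and 4 °C.

3. To each 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10.

4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of the top layer.

5. Dissolve it in 100 µL of 80% methanol with 1 mM NaOH, which keeps it alkaline.

6. Run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.

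7. Expect two negative-mode peaks at m/z 164.071. The later one is arogenate converting inside the instrument, and both fragment as phenylalanine. Quantify the one at your standard's retention time, correcting for norvaline recovery, aliquots and weight.

8. Divide the moles of ¹⁵N-phenylalanine at phenylalanine's retention time by the moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. This fraction should be 0.05 or less. Multiply it by the original arogenate pool to estimate the remaining false phenylalanine. Obtain that pool from the later peak using ¹⁵N-arogenate recovery, since arogenate recovers at best half as well as norvaline.

The sixfold figure rests on limited evidence, so also process a second aliquot with water and no NaOH. More phenylalanine with less arogenate indicates conversion, and this check works without the label.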